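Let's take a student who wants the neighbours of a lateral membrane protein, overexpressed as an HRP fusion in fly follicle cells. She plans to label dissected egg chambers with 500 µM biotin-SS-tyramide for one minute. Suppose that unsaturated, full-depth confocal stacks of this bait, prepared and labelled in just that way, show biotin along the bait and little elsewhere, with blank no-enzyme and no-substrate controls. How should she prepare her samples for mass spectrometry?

She should prepare them as planned. You may remember that these conditions, with apical or lateral baits in follicle cells, can put most of the label on the basement membrane, micrometres away. When that happens, we reduce the substrate or shorten the reaction until the label sits at the bait.

But look at what we supposed about her images. They use her own construct and preparation. They cover the whole depth, so a bright basal layer hasn't been missed. They are unsaturated, so she can fairly compare one region with another. And the biotin is where the bait is. She has no mismatch to correct, and a dilution series would be solving a problem she doesn't have.

So she incubates with 500 µM substrate, adds peroxide for one minute, quenches, lyses and captures on streptavidin. She carries both controls through, and treats enriched proteins as candidate neighbours to follow up, as in any proximity experiment. She keeps the standard conditions and starts collecting.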